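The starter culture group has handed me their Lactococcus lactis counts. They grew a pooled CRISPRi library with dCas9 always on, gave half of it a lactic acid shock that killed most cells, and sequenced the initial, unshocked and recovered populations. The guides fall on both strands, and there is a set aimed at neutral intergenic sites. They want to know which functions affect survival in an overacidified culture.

My first instinct is to keep only the strong guides, those pairing with the coding strand. But cells with strong ribosomal knockdowns will have been lost before the acid arrived. Template-strand guides repress just enough to matter for such dosage-sensitive genes, and their carriers should still be there. I can use them as weak alleles.

So I will keep the strands apart and take my null from the intergenic guides alone. From frequencies, I need log2(shocked/unshocked) for each guide. Genes with at least two well-counted strong guides get scored on those. Essential genes that have lost theirs get a labeled template-strand score, with Z = (gene mean − null mean)/null standard deviation. A flat score there settles nothing.

Then I will plot the weak guides by function. I predict that the ribosomal group moves upward, since reduced translation tends to protect cells. That expectation comes from antibiotics in another species, so acid may differ. Slow growth can also mimic enrichment, so I will ask for colony counts before and after acid on mild inducible knockdowns.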